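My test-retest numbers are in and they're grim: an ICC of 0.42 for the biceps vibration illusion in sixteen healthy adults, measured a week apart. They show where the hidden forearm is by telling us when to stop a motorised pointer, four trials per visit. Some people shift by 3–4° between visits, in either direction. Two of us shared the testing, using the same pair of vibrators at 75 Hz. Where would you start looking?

I'd start with vibrator placement and strap pressure between testers. Compare shifts in people who kept the same tester with those who swapped, then work through these:

- If swapping looks worse, standardise the tendon site, strap tension and elbow angle, and keep each person's tester and vibrator constant.
- If trials scatter widely within visits, use eight to ten after practice, each preceded by the same brief contraction to control muscle history.
- If errors follow pointer travel time, fix its speed, starting positions and delay from vibration onset, because the illusion keeps growing.
- If you vibrate both biceps together, fix the other arm's position across visits. Its signals can modestly weaken the illusion with the forearms parallel, but barely when it's rotated outward.

Check the ICC's confidence interval and the standard error of measurement too, since sixteen similar people can give a low, imprecise ICC. Pilot the changes, and try matching with the other arm, unvibrated, if scatter persists.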